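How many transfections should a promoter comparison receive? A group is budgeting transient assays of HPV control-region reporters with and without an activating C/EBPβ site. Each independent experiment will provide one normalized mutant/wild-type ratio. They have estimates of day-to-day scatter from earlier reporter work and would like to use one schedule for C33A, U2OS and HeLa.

Each measured log2 ratio is a true effect of magnitude d plus noise with standard deviation s. Averaging n experiments gives standard error s/√n. For 80% power at two-sided 5% significance, d must span about 2.8 standard errors. Rearranging and adding a small-sample allowance gives

n ≈ 8(s/d)² + 2.

A shared schedule treats d as a property of the plasmid, but it also depends on the cell. Expect d around 2, meaning fourfold, in HeLa, anything from small to 2 in U2OS, and nearly zero in C33A. As d vanishes, n grows without limit, so replication cannot rescue an unresponsive host. C33A's shortage of BRM and BRG1, which power SWI/SNF remodeling, might explain its behavior, though this remains unproven.

Spend the first plates confirming that a known activating-site mutation lowers output in each line. Induction by surplus C/EBPβ is insufficient, as it occurs even in C33A. This check also matters because published experience is limited and inconsistent. Then calculate n separately for each responsive line, using its own pilot scatter.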